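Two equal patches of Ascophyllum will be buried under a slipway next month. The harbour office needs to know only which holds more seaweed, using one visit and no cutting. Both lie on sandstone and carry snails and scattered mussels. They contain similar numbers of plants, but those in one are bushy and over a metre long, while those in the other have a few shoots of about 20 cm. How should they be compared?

Judging mass from bulk counts any lodgers as part of their host, so estimates tend to run high. Mussels do this to Ascophyllum girth, and in permanent plots the error can imitate growth, while disentangling them breaks shoots under study.

Some inflation is quite possible here. To change the answer, however, it would have to make small, sparse plants outweigh bushy ones five times their length. An extra 10% of girth adds only 21%, and even an extra 40% merely doubles an estimate. Nor is there a later census to spoil.

Use the ordinary method. Gather each plant as it stands, measure its length and maximum circumference, and sum length times circumference squared for each patch. Report the patch with the larger sum as holding more.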